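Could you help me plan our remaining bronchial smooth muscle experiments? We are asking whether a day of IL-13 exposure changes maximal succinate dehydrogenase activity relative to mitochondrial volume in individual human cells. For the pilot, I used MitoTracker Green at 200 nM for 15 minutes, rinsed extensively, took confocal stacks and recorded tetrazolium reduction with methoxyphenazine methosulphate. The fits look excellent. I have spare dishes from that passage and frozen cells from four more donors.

Replace MitoTracker with matrix-targeted GFP before using any more donors. Your staining conditions can suppress the very activity you want to measure, and neither rinsing nor methoxyphenazine methosulphate prevents it. Excellent fits cannot exclude this, because a partly inhibited enzyme can still work at a steady rate.

Mark the pilot rates as likely underestimates. No accepted factor will rescue them, so assay your spare dishes with and without dye, under both treatments, to establish native capacity and the shortfall. Then proceed as follows.

1. Give cells the manufacturer's dose of CellLight Mitochondria-GFP in growth medium for 24 hours at 37 °C. After a PBS wash, keep them serum-free for 48 hours, adding IL-13 or vehicle for the final day.
2. Expect a little over half to express it. Image uniformly labelled cells that do not overlap, using 0.5 µm slices. Deconvolve, threshold and calculate mitochondrial volume over cell volume.
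3. At 22 °C, switch to 0.1 M phosphate buffer, pH 7.4, containing 80 mM succinate, 1.5 mM nitroblue tetrazolium, 1 mM methoxyphenazine methosulphate, 0.75 mM azide and 5 mM EDTA. Titrate succinate beforehand to establish saturation.
4. Measure calibrated optical density outside the nucleus at 570 nm every 15 seconds. Fit the approximately eight-minute linear phase and deduct the slope obtained without succinate.
5. Divide the net slope per minute by (26,478 M⁻¹ cm⁻¹ × optical slice thickness in cm), having checked that optical density scales with thickness. Divide again by that cell's volume density.

GFP does not appear to alter activity, but this has had little testing across donors. Confirm that your labelled, imaged cells match unlabelled controls, with 20–30 in each group. Leave the pilot volumes out of the final analysis too, since GFP can yield larger values than MitoTracker and mixing labels could mimic a biological difference.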